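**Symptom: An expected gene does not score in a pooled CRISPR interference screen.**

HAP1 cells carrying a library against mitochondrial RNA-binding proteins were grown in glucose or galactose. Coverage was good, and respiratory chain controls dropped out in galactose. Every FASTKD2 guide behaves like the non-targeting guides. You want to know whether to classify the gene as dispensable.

**Possible cause:** There may be nothing to repress. Some HAP1 stocks lack FASTKD2, though reports conflict. In such cells, guides against a relative leave two members depleted.

**Action:** Check all six FASTK members in your unperturbed screening stock by RT-PCR and immunoblot, including enriched mitochondria. Run an expressing control, such as 143B for FASTKD2. If FASTKD2 appears only in the control, mark it untested and repeat in an expressing line. When validating individual guides, measure the family again, since depleting one member can push another up or down.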